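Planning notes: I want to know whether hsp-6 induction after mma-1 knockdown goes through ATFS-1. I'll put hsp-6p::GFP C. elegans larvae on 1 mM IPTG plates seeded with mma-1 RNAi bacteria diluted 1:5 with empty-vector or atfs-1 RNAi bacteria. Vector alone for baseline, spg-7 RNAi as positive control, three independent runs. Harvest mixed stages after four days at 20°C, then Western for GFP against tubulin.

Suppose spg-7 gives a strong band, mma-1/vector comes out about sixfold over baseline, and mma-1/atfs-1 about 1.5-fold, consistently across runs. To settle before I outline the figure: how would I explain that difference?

I would explain it as hsp-6 induction after mma-1 knockdown depending largely on ATFS-1. The rise above baseline shrinks from about 5 units to 0.5, a loss of roughly 90%.

Could atfs-1 RNAi simply be weakening the mma-1 knockdown? Both mixtures contain the same share of mma-1 bacteria, so dilution is matched. That leaves competition between the double-stranded RNAs for the silencing machinery. This can happen, but it would have to relieve nearly all the mitochondrial stress, in every run, despite four days of feeding. ATFS-1 is also the established direct activator of hsp-6, so depleting it should produce just this collapse. Competition might affect the exact percentage, but it is an unlikely explanation for the result.

The remaining 1.5-fold signal fits incomplete atfs-1 knockdown and needs no second pathway. The figure will show a representative blot of vector, spg-7, mma-1/vector and mma-1/atfs-1, alongside GFP/tubulin ratios relative to vector for all three runs. Its heading will be "mma-1 knockdown induces hsp-6p::GFP through ATFS-1."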